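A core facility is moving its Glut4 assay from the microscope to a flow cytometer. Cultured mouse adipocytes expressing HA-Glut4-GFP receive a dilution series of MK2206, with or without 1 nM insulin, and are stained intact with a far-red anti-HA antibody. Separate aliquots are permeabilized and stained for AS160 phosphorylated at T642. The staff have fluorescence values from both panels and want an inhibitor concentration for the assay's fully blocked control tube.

Start with what generates each signal. After background subtraction, far-red fluorescence scales with exposed reporter and GFP scales with total reporter. Their ratio, R, therefore tracks the share of Glut4 at the surface.

At dose d, insulin contributes Δ(d) = R(insulin, d) − R(no insulin, d). Dividing by the vehicle response cancels the instrument's scale, giving the fraction of translocation left: F(d) = Δ(d)/Δ(0).

The phospho-antibody yields another quantity, P. Dosing until P vanishes would find the right concentration only if P and F reached zero together. Yet F can reach zero while P remains substantial, possibly because of a threshold or other Akt targets. Changing the detector does not alter that biology, so dosing by P overshoots.

It follows that the control tube should receive the smallest d with F below a preset tolerance, such as 0.10, across three or more runs. Because F alone cannot identify the drug's target, also require that MK2206-resistant Akt2-W80A, expressed near endogenous levels, returns F to about 1 at that dose.

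Reports of this separation are inconsistent, so overlay F and P from your own runs.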